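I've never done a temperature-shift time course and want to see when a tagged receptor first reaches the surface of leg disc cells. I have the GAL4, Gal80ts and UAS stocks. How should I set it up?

Raise the cross at 18°C, shift third instar larvae to 29 to 30°C, and dissect at 0, 1, 2, 3, 4, 6, 8, 12 and 24 hours, about ten discs each. Expression can start within two hours in wing discs, though your timing may differ. Then repeat hourly around the first surface signal. Use prewarmed vials in a water bath, and stagger the shifts so that everyone is dissected at the same stage. Include unshifted larvae for leakiness and some kept warm throughout as a positive control.

If the tag is extracellular, stain live discs with antibody on ice for 30 to 60 minutes without detergent, then wash and fix. Otherwise, compare it with a membrane marker, though that can't exclude vesicles just underneath.

Stain total receptor too, and time surface arrival from when protein first appears. Take full-depth, high-magnification stacks, since early signal may be just perinuclear ER puncta in scattered single cells. If so, pulse for two hours and chase at 18°C, sampling hourly, to follow it outward.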